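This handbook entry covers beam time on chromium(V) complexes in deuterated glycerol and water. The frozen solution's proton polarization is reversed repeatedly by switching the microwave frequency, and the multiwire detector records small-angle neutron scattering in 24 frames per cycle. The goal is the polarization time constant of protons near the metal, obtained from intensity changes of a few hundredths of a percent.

1. Minimize leakage around the beamstop, because frame-synchronous detector modulation spreads from bright pixels along the wires into low Q.
2. Count pure solvent to comparable statistics with unchanged microwave cycling, trigger, frames and geometry, so that it reproduces this modulation.
3. Never scale frames by a beam spot, since its apparent transmission change may be electronic.
4. Subtract each run's cycle mean. This clears only static background.
5. On a shared scale, subtract the solvent's remaining variation from the sample's. This removes the modulation, provided the detector stayed stable.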